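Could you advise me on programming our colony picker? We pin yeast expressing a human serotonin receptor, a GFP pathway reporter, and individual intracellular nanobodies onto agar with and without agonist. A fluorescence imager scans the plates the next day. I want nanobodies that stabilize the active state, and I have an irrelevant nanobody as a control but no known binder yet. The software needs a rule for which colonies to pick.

Pick both the brightest and the dimmest colonies on agonist, relative to your control, and keep them separate. Retain bright clones only if they match the control without agonist. A dim-only rule assumes that competition with G protein dominates. It sometimes does, but stabilizers can also raise stimulated output twofold to beyond tenfold without changing baseline, apparently by escorting more receptor to the surface. The binding site cannot tell you which will happen. Enhancement has little precedent across receptors, so retest both groups and confirm active-state preference through an agonist-affinity shift.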